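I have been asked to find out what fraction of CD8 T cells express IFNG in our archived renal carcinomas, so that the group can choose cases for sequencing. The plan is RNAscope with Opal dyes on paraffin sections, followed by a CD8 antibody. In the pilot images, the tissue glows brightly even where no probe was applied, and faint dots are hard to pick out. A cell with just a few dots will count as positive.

Case selection depends on keeping those few dots while removing the glow. Bleaching during pretreatment impairs staining, probably by degrading RNA, and could make expressing T cells look negative. I will therefore hybridize and finish AMP1–3 first, since the assembled trees tolerate bleaching. Then I will give the slides 30 minutes on a white lightbox in PBS containing fresh 4.5% hydrogen peroxide and 24 mM NaOH, rinsing thoroughly before any HRP or dye. This is not proven lossless, so I will compare PPIB counts on bleached and unbleached neighboring sections before ranking cases.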